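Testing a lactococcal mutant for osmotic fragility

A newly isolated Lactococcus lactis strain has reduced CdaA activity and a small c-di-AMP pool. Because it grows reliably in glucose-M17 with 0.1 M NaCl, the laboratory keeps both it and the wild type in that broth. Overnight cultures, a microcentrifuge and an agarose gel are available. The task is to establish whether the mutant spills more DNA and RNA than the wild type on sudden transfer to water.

Harvesting from the maintenance broth risks a false negative. Growth in glucose-M17, heart infusion or added NaCl can protect the mutant in a way that survives washing. Use the overnight cultures only as starters.

1. Make the final growth medium with 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter, omitting NaCl. This choice matters most.
2. Inoculate each strain at 1:100 and grow unshaken at 30°C to an OD600 of about 0.5. Include separate mutant cultures with 0.05–0.2 M NaCl as rescue controls. If the mutant cannot grow unsalted, give both strains the lowest concentration that allows growth.
3. Pellet 1.5 mL. Wash with 0.1 M potassium phosphate (pH 6.5) containing 10 mM MgSO4, and again at one-tenth strength.
4. Suspend in 100 µL of water. Within a minute, spin at 17,000 × g for 3 minutes, then load 20 µL of supernatant.

Expect brighter bands from the mutant, fading with salted pregrowth. The readout is qualitative and has been established in very few strains. If all lanes are blank, examine the washes and try another medium before declaring the strains equally stable.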